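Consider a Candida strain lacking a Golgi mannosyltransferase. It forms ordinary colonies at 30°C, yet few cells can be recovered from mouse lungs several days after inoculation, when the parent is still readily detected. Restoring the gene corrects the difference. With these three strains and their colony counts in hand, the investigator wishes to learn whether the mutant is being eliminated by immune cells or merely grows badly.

Most people would first check growth at 37°C and then try to rescue the mutant with cyclophosphamide. Both tests can point falsely to immunity. Wall mutants may fail just one degree higher, a temperature mice approach during their active night, and the drug can cool animals by about that same degree.

Instead, assay all three strains at 30°C and at each degree from 36 to 39°C, on agar and in liquid, checking the medium with a calibrated probe. Express mutant growth rate as a fraction of the parent's over three or more independent runs. A falling fraction, corrected by restoring the gene, reveals intrinsic heat sensitivity.

Compare this profile with day and night core temperatures from drug and vehicle groups. Where treatment moves mice into a range the mutant tolerates, warm them to control values. Rescue that is abolished favors a thermal cause, whereas surviving rescue favors immunity or another drug effect. Evidence on how often cooling matters is sparse, so measure it in each model.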